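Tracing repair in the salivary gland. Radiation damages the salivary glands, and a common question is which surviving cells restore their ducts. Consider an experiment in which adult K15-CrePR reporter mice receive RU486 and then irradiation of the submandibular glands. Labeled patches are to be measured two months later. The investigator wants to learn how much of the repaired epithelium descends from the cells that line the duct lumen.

A labeled patch reveals its source only when the starting population is known. K15-CrePR illustrates the difficulty in adult mouse sweat glands, where it marks the myoepithelial layer together with the luminal one. Even in that organ, laboratories report differing patterns. Its behavior in salivary tissue should therefore be measured, since labeled basal or myoepithelial cells could produce patches wrongly attributed to the duct lining.

Induce a pilot group at the intended age, with the intended reporter and dose, and keep vehicle controls in separate cages. Collect glands at the time irradiation would begin. Stain for K8, p63 and smooth muscle actin, and use these markers with cell position to count labeled cells in each compartment. A usable protocol labels luminal duct cells well and leaves other cells and controls nearly unmarked.

If other compartments are labeled but controls are clean, retest with a different dose or driver. If controls are labeled, replace the reporter or driver and retest. Once a protocol passes, irradiate the main cohort together with vehicle controls, and stain both at two months.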